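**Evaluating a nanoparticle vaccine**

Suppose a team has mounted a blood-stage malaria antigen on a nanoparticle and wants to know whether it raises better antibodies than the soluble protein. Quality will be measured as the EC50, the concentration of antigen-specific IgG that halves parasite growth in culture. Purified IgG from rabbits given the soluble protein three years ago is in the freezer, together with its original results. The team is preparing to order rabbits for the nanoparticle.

Rabbit cohorts given an identical vaccine can differ two- to threefold in potency per microgram of specific IgG. That difference resides in the antibodies, so retesting frozen samples cannot remove it. The evidence is limited to one antigen, and the cause is unknown.

Randomize one batch of rabbits among nanoparticle, soluble protein and negative control, immunize them concurrently, and compare EC50s only within that batch. Retest the frozen IgG separately as a check. Departure from its original values suggests assay drift or storage damage. If those values hold, departure from the fresh soluble-protein group suggests a cohort or vaccine-lot effect.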